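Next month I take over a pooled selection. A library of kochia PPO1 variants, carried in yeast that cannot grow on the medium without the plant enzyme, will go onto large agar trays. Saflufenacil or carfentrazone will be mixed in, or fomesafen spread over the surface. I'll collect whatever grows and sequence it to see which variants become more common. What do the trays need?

They must stop wild type, or I'll be sequencing an unselected lawn. For this yeast, saflufenacil bites harder at pH 3 than at pH 6, and carfentrazone behaves the other way round. I'll plate wild type alone first, using 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6. That's hundreds of times their enzyme IC50s, and less may do. Fomesafen inhibits the enzyme well but fails as a surface treatment at either pH, so it gets enzyme assays. The library goes only onto recipes that hold wild type down.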